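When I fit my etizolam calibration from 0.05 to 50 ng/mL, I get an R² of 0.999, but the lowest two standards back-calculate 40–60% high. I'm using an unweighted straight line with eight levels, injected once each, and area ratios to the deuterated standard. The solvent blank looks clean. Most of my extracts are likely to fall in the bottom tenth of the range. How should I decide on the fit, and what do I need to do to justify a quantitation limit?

Refit with 1/x² weighting, which will probably fix it. Unweighted fits let the top standards dominate, and R² hides the resulting low-end bias. Compare 1/x and 1/x² over three runs, choosing the simplest with trend-free residuals and back-calculated values within ±15% (±20% at the lowest level).

If bias persists, inject an internal-standard-only blank to check for unlabelled etizolam, then remake the low standards. If the top curves, stop at 10 ng/mL and dilute higher extracts.

To justify the quantitation limit, extract at least five spiked matrix replicates at that level in each of three runs. Require mean bias within ±20%, CV at most 20%, signal-to-noise around 10 or better, and extracted blanks below 20% of that response. Test 0.05, 0.1 and 0.2 ng/mL together, and claim the lowest that passes.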